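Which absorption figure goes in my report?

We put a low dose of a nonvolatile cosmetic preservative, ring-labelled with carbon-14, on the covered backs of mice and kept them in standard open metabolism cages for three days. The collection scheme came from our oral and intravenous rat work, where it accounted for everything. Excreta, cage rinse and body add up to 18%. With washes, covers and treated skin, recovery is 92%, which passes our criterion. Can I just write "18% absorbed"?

Write "at least 18%; expired air was not collected, so absorption may be substantially underestimated." Mice can exhale ring carbon as CO₂ when rats hardly do, and exhaled label was absorbed. Your recovery mostly reflects unabsorbed material, and the missing 8% is nearly half your estimate.

Don't assume that the whole gap was CO₂, and don't correct or cap it with rat or even oral mouse data. Breath can carry roughly a quarter of the label absorbed from a low skin dose, but the evidence is too slim to supply a correction factor.

To find your own value, repeat the exposure for the full duration with mice housed singly in sealed, flow-through glass metabolism chambers. Pull the exhaust through two isopropanol traps followed by two of 1 N NaOH, all iced. Replace them at 4, 8, 12 and 24 hours and daily afterward, or sooner if a backup trap shows breakthrough. Count them individually, and add CO₂ and exhaled volatiles to excreta, rinse, gut contents, tissues and carcass. List washed treated skin separately as potentially absorbable.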